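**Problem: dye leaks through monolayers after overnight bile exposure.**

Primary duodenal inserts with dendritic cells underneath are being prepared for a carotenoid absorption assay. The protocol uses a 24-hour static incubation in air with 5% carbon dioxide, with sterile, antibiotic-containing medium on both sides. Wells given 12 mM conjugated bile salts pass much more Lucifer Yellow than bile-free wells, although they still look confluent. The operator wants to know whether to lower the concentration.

**Likely cause.** The bile concentration is too high, and lowering it is the right response.

Damage in bile-only wells can be a poor guide when the intended assay includes live commensals under apical hypoxia. There, bile and bacteria may offset each other's harm, and reducing bile may permit overgrowth. This assay is sterile and aerobic, so the leaking wells represent the actual working condition and can be read at face value.

**Remedy.**

1. Check the stock concentration and dilution, and confirm a 4:1 ratio of bile salt to phosphatidylcholine.
2. Run a live/dead stain on affected and bile-free inserts. Dead monolayers can look continuous by brightfield or actin staining.
3. Expose fresh replicate inserts to 0, 2, 4 and 8 mM bile salts, including 12 mM to reproduce the fault. Keep the donor, dendritic cells, medium, atmosphere and exposure time the same as in the assay.
4. Repeat the stain and measure Lucifer Yellow passage. Calculate permeability as basal volume × basal concentration / (area × time × apical concentration), using the time since dye addition.
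5. Set acceptance margins from the variation among bile-free replicates. Reject any dose that exceeds the margin for either death or permeability.
6. Use the passing dose nearest the fasted level of about 4 mM. Confirm that the carotenoid stays solubilised and that the loaded micelles also leave the barrier intact.
7. Repeat the check when changing donors.

**If more bile is essential.** Try thickening the mucus by air–liquid interface culture with vasoactive intestinal peptide, then titrate again. This may extend survival to around 8 mM, but support is limited, so check both viability and permeability in your own cells. Do not assume it will make 12 mM usable.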